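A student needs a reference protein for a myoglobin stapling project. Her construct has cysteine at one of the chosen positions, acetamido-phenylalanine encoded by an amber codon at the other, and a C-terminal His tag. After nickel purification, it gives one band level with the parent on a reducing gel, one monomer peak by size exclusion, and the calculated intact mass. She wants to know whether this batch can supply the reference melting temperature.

Band patterns in stapling experiments follow from which partner an electrophile captures. Reaction with cysteine on the same chain closes a loop, and a long loop speeds migration. Reaction with another chain doubles the size. Without either reaction, the protein runs like its parent.

Anything favoring reactions between chains can therefore disguise a good site. With chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine, limited evidence implicates His tagging with nickel purification. Those variants are best purified untagged by ion exchange and incubated near pH 8.5 before assessment.

Her residue, however, is plain acetamido-phenylalanine. It has neither a displaceable chloride nor an activated double bond, so it cannot alkylate cysteine or histidine. We therefore expect an unstapled monomer of the calculated mass, which matches her observations. The tag remains useful because chains terminated at the amber codon lack it.

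She should use this batch. After exchanging it and the similarly tagged parent into the same buffer, she can record thermal unfolding and fit each midpoint. The effect of the substitutions is ΔTm = Tm(reference) − Tm(parent).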